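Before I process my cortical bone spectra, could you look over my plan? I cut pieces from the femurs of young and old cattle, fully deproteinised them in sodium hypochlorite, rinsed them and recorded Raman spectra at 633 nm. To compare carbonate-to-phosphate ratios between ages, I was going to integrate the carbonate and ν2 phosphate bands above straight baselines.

Direct integration is the usual first choice, and it suits your samples. It goes wrong when bone retains its organic matrix, whose shoulder near 393 cm⁻¹ adds false mineral area or raises the baseline anchor. That calls for fitting an organic Gaussian alongside four phosphate ones and discarding its area. Your hypochlorite treatment has already removed the matrix, and the shoulder with it. Set the ν2 baseline near 375 and 500 cm⁻¹, integrate the band, and divide carbonate by that area, keeping the same limits for both ages.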